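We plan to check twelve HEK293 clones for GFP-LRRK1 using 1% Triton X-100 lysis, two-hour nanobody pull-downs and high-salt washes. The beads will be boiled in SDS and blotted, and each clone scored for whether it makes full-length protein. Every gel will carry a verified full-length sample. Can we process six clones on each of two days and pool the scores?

Differences in migration between gels might argue against splitting the work, but your reference lane covers them.

You are also judging an extracted enzyme by its band, which can conceal function lost during isolation. LRRK1 from Triton lysates is recovered normally but is less active than after 0.3% CHAPS or 1% digitonin, so a kinase assay on these beads would read low.

Your kinase may well suffer that loss. However, you are scoring polypeptide length after denaturation, and a sluggish enzyme is just as long as an active one, so no score can change. Keep the Triton buffer, run six clones each day, compare each band with its own gel's reference, and pool the results.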